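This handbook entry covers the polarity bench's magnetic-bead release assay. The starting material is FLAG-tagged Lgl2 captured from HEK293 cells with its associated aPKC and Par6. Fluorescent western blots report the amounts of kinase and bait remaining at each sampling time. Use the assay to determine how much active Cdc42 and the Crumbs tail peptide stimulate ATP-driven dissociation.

These complexes arise when aPKC stalls on Lgl, probably retaining ADP. After isolation most behave as empty, so adding ATP directly releases the bulk within minutes and conceals the regulators' apparent role in ejecting ADP.

1. Rebuild the stalled state with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2. This step matters most. Provisionally allow 10–15 minutes and leave the ADP present.
2. Run ATP alone on loaded and unloaded beads, because occupancy is inferred and may vary. Loading should strongly suppress release.
3. Equilibrate at 16 °C to keep release measurable, and collect time zero.
4. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, then 100 µM ATP at once. Long, warm exposure to regulators dissociates complexes even without ATP, so include a no-ATP control.
5. At 2.5, 5, 10 and 15 minutes, promptly collect beads, wash once and add loading buffer to stop the reaction.
6. Normalize kinase/bait to time zero and compare initial slopes with loaded ATP-only beads, since endpoints can hide rate differences.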